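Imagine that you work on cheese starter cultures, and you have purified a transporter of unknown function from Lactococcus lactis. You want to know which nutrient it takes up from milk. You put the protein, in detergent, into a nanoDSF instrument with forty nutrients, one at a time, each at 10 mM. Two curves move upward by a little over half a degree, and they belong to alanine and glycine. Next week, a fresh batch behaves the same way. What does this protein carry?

You cannot tell yet, although I expect you have three arguments ready. You will say that it repeated, but that only makes the shift real. You will say that the hits resemble each other, but similar molecules can share a nonspecific effect. And you will say that nothing else worked, but the true substrate may never have been on your plate.

With mitochondrial carriers in detergent, a mere 10 mM glycine or alanine can add around half a degree to a degree, even when the carrier transports something quite different. Does that size hold for a bacterial protein? We don't know. The evidence is narrow and the mechanism is unresolved, so you have to measure it in your own family. Here is how.

First, express each hit as ΔTm, the melting temperature with compound minus the melting temperature without it. Get your uncertainty from separate purifications.

Second, and this matters most, bring in other proteins. Pick several members of your transporter's family whose established substrates have nothing to do with your hits.

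Third, put each hit on every protein at 10 and 50 mM, keeping buffer, detergent and lipid as alike as you can. Titrating your target alone won't do, because nonspecific effects can climb with concentration too.

Fourth, calculate each shift from that protein's own baseline and line up the proteins at each dose. If yours moves and the rest stay within error, you have a candidate. If they all move together, the effect is probably nonspecific. If yours moves far more than the rest, follow it up, since real alanine and glycine transporters exist. No fixed cutoff replaces this comparison.

Fifth, check for uptake in liposomes, because a protein can bind something it never carries. If it won't survive reconstitution, turn to genetics or metabolomics.

And if you cannot get the comparison proteins? Then say that these shifts are compatible with nonspecific stabilization, report no convincing candidate, and try more nutrients.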